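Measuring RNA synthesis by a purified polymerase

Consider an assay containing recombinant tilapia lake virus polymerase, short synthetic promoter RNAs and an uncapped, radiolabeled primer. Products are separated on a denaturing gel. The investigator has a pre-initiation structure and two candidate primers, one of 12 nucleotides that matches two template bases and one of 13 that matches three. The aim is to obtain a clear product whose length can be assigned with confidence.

The third template base from the 3′ end lies in its own protein pocket. Bases 1 and 2 occupy the −1 site and the incoming nucleotide site, +1. Duplex calculations favor the longer primer because they assume all three bases are free to pair. Choose instead the 12-nucleotide primer, which ends opposite +1.

The wrong choice is easily overlooked, because three matches can support weak synthesis with ATP and UTP. Adding CTP, the partner of base 2, can erase that product, probably by outcompeting the badly seated primer. This explanation is inferred from structures and qualitative gels. Test each candidate with ATP and UTP, then add CTP, and finally supply all four NTPs.

Do not expect unprimed RNA to replace a lost band. Alongside the no-primer control, confirm activity with a dinucleotide complementary to the first two bases.

To assign length, withhold a nucleotide. A stall after position 8 should give 12 + 8 − 2 = 18 nucleotides. Reconsider the overlap for each enzyme, since influenza polymerase, for example, seats its template one position deeper.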